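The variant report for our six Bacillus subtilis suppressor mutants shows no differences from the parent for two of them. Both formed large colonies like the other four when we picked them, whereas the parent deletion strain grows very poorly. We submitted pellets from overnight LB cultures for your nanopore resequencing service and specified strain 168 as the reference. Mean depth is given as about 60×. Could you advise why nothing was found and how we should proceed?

My best bet is that these two carry changes a small-variant report misses, particularly an amplification, which is a common route to suppression in B. subtilis. A depth of 60× is ample. I would check these possibilities in order:

- A duplication, large deletion or insertion went uncalled. Request the FASTQ and BAM files, compare coverage with the parent in 1 kb windows, and run Sniffles2 and a Flye assembly. Assembly also recovers sequence absent from 168.
- A small variant was filtered out, especially a homopolymer indel. Compare unfiltered calls with the parent's, starting with any genes hit in the other four. If the report lists Clair3 with --haploid_precise, also run BCFtools on the BAMs, since a real SNP mislabelled as heterozygous would be missing even from the unfiltered calls.
- The cultures were mixed, or an unstable amplification was lost overnight. Look for intermediate allele frequencies or modest coverage steps, and purify again if you find them.
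- The wrong material was sequenced. Confirm that reads span your deletion in both samples, since a wild-type contaminant would form large colonies and could look identical in a SNP table. This takes only minutes in IGV.

Meanwhile, restreak both stocks beside the parent on the original medium. If they still grow well and reanalysis finds nothing, send them and the parent for Illumina sequencing. Grow them under the conditions where suppression is clearest, and plate some of each harvested culture to confirm the phenotype. Test any candidate by reconstructing it in the parent.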